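Cross-linking the bacterial protein ParB is meant to measure its loading onto DNA, by trapping the clamp once it shuts. But normal cells give almost no signal despite ample loading, probably because the clamp reopens so quickly. Mutants that stay shut overstate loading. Catching an intermediate tells you about its lifetime as well as its production.

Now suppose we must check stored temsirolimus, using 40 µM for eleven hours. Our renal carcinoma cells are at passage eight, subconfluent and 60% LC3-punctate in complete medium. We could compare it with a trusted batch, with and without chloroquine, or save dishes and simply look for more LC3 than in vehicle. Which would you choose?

Our short-lived intermediate is the autophagosome. It forms, as the clamp shuts, and is digested, as the clamp reopens. If the drug shortens its life enough, the cheaper test tells us to discard working stock.

Choose the comparison. When basal flux is high, as this baseline suggests, active inhibitor can reduce puncta and LC3-II within hours through faster clearance. ParB needs a different assay, but we can keep ours and briefly close the exit. Let the trusted batch establish the direction, and set limits from three independent runs. If LC3 falls, require a matching fall from the stored drug, loss of phospho-S6 with drug alone, and prevention of the fall by 40 µM chloroquine.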